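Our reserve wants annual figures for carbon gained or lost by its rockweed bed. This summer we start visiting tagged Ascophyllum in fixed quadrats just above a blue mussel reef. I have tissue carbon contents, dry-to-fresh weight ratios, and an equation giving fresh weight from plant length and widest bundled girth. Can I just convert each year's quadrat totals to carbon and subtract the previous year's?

Change the field measurement first, or your differences may track mussel settlement. Mussels lodged among shoots widen the bundle, and with girth squared, 10% padding becomes 21% extra carbon. Untangling their threads snaps shoots, creating losses of your own.

Instead, record length L and circumference c, 2–3 cm above the holdfast. Calibrate ln(weight) = a + b ln(L × c) on plants harvested elsewhere, back-transform with bias correction, then total, convert and subtract. You sacrifice some fit for comparability between years. The padding's real size is unmeasured, so compare off-plot girths with and without their mussels.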